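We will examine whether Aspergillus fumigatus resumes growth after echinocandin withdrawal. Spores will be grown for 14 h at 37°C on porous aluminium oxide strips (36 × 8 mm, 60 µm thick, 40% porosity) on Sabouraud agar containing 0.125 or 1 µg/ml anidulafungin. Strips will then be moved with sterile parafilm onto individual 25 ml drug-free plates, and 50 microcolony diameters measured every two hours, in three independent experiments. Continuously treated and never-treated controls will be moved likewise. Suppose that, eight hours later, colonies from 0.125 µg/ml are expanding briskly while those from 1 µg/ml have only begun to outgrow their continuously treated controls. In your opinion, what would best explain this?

Porous aluminium oxide lets nutrients and drug diffuse up from the agar, so moving a strip changes the medium while leaving the microcolonies in place. Anidulafungin inhibits β-1,3-glucan synthesis, stunting Aspergillus hyphae and bursting some tips, but it usually leaves living compartments that can grow again.

The liquid in the pores travels with the strip, so could it carry enough drug to explain the lag? The strip occupies about 17 µl, of which 7 µl is pore space. At 1 µg/ml, that holds about 7 ng, or 0.3 ng/ml once spread through the plate. Full mixing takes longer than this experiment, but diffusion into the first millimetre or two of agar should lower the concentration at the strip roughly a hundredfold within a couple of hours. For most of the recovery period, the colonies would therefore see less than a tenth of even the lower dose, and falling. That makes pore liquid an unlikely main cause of so long a delay.

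The best explanation is that recovery depends on the preceding dose. Colonies grown at 1 µg/ml have had glucan synthesis more completely suppressed and probably retain more drug in their own membranes, so they need longer to restore wall synthesis and establish growing tips. Both groups resume growth, with a longer lag after the higher dose, and the identically moved controls account for handling.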